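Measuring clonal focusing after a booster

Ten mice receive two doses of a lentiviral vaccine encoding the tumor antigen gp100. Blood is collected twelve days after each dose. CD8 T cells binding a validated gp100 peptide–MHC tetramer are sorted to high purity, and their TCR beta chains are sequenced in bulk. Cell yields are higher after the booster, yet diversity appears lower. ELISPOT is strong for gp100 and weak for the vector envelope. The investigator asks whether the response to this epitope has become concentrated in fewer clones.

Put the samples on an equal footing, then compare each mouse with itself. Observed diversity depends on sampling, so use comparable cell inputs where possible and downsample to a common depth. Calculate D = exp(−Σ p ln p), where p is each clonotype's frequency, and obtain log10(D_boost/D_prime) for every animal. Report the mean with its confidence interval. Consistently negative values indicate focusing, and the summed frequency of the largest clones shows how dominant they have become.

Interpretation is harder when the sequences come from unsorted blood. There, responses to the vector preparation can reduce diversity about as much as the complete vaccine does, even when ELISPOT favors the antigen. Attribution then requires a sequenced empty-vector group.

In this experiment, however, the libraries were made from tetramer-sorted cells. Their specificity was established before sequencing, and clones responding to the vector were left out of the frequencies. The question therefore needs no empty-vector group. If the paired decline holds, the investigator can conclude that the circulating repertoire recognizing this gp100 epitope narrowed after boosting.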